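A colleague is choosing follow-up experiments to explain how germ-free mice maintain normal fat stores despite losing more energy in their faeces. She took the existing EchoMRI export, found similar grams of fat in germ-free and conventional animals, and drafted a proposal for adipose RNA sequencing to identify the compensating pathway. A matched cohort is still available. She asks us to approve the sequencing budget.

First establish that fat stores really are normal. EchoMRI can mistake a variable amount of the swollen germ-free caecum for fat, so matching readings may conceal leaner mice, leaving less compensation to explain. Caecum-corrected body weights retain that error, while scanning after caecum removal can artificially increase conventional values. In the remaining cohort, have one person remove the caeca and another, blinded to group, weigh interscapular brown, inguinal and visceral depots along fixed boundaries. Compare those weights, adjusted for lean mass, before committing to sequencing.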